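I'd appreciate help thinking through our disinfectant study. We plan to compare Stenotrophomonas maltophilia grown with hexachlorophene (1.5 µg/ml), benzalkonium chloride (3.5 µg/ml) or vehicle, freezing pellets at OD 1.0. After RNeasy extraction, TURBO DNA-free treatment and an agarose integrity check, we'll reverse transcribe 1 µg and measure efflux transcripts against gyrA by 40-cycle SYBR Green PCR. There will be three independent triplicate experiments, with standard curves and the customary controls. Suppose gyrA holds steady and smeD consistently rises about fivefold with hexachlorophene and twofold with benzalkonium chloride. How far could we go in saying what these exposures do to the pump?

The smeD gene encodes the membrane fusion component of SmeDEF and leads the operon, so its transcript is a reasonable readout of the pump's expression. Harvesting at the same density limits growth-phase differences, and with steady gyrA, measured amplification efficiencies and three independent experiments, both changes are credible. Fivefold is roughly 2.3 cycles and twofold is one, so the smaller effect depends more on tight replication. Calculate the statistics from the three experiments, averaging the triplicates within each.

Bacterial primers cannot distinguish cDNA from genomic DNA, so could carryover contribute? After column purification and TURBO DNase there should be very little, and the customary no-reverse-transcriptase control measures it directly. A signal even five cycles behind the sample represents only about 3% of the template. Similar background across the cultures would also tend to shrink the fold changes. To create your result, DNA would have to rival the smeD cDNA and repeatedly favour the treated samples, which that control would make obvious. It gives no reason to discount the increases.

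The pattern would fit relief of repression by SmeT, the operon's local repressor, although transcript levels alone cannot distinguish direct binding from an indirect stress response. They also do not measure export or survival. Those claims would need an accumulation assay or antibiotic susceptibility testing during exposure, ideally alongside a pump deletion strain.

You could therefore say that both exposures induce smeD expression, about fivefold for hexachlorophene and more modestly, about twofold, for benzalkonium chloride, consistent with upregulation of SmeDEF. Hexachlorophene is the stronger inducer at the concentrations tested. Increased efflux and reduced susceptibility to substrates such as quinolones are reasonable predictions to test next.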